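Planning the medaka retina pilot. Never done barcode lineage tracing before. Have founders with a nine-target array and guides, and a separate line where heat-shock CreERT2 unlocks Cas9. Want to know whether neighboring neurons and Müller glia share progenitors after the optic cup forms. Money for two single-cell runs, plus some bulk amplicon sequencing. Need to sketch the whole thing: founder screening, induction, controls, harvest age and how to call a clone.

I'll establish editing with bulk amplicons before spending either single-cell run. Dissociation loses position, so testing "neighboring" means dissecting small retinal sectors or adding sparse imaged clones.

- I'll outcross founders and keep F1 families with one intact array, confirmed by sequencing and copy-number qPCR. The barcode must be transcribed and recoverable from retinal cDNA.
- After crossing to Cas9 fish, I'll induce at the optic cup, around stage 23 to 24. My starting point is 5 to 10 µM 4-hydroxytamoxifen overnight, with an hour at 39°C early in treatment. Sampling 24 and 48 hours later will show when editing actually happens.
- Controls are untreated, heat-only, drug-only and Cas9-negative siblings, plus embryos collected before induction to exclude early edits.
- I'll harvest around hatching, when central retina has differentiated, trimming off the ciliary margin if possible. Müller glia are scarce, so I'll enrich if I have a reporter. Run two waits until run one shows adequate barcode recovery.
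- A clone means cells from one fish sharing a rare, complex allele supported by several UMIs, so fish must stay separately tagged. I'll discard doublets and alleles recurring across fish, then compare mixed neuron and glia clones against shuffled labels.

If editing stays sparse or repetitive, I'll optimize induction before committing either run.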